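You might conclude from unresponsive cultures that rat visceral fat ignores angiotensin II. Yet the hormone lowers lipoprotein lipase mRNA in fat collected from fed animals six hours after lights-on. Fat from fasted donors fails to respond in identical culture, probably because a relay protein is scarce.

Yeast also confound expectations. Azide added straight to a growing culture slows particles inside the cells much more than the same dose given after a sugar-free wash. Why washing protects them is unknown. In both cases, what came before the treatment shapes the response.

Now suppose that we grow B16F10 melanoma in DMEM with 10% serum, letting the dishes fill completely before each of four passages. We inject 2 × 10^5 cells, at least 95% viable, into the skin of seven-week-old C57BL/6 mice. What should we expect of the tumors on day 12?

The fixed cell number corresponds to the fixed dose, and those full dishes to the fast or the wash. Analogy can't give us the direction, but for this line it is known. Crowded cells make smaller tumors or none, probably because they have differentiated, and we might wrongly blame our injections.

Such cells become dendritic and pellet black, however natural that looks for a melanoma. You want gray to white. Stay below 80% confluence at every passage and inspect each pellet. When one is black, start from a new vial, whatever the viability.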